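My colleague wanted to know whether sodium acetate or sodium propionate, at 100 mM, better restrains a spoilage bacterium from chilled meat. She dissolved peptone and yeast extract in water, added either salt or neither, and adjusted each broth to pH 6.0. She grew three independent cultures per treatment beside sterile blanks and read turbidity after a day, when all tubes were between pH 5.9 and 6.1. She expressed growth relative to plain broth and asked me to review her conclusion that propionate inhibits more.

Comparisons like this can mislead when a concentrated buffer is used to hold pH. Such a buffer may leave the control untouched while greatly increasing an acid's apparent effect. In that case, each acid has to be tested without the buffer and at several concentrations of it before the ranking can be trusted.

Her recipe, however, contains no added buffer, so there is none to exaggerate either effect. The usual price of leaving it out is drifting pH, and her final readings show that this stayed within a tenth of a unit. A phosphate series would only introduce an ingredient that her question doesn't involve.

Her ordinary analysis is right. She should subtract each medium's blank, divide each treated reading by the plain-broth reading from the same starter culture, and report the mean ratios with their spread. The paired differences between acetate and propionate, with a confidence interval, show how firm the ranking is. If that interval excludes zero in propionate's favour, I would approve the conclusion for this strain, broth, dose and pH, with no further cultures.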